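How can a measurement stay flat while the thing being measured changes? A crawling nematode bends both to undulate and to turn. When one movement strengthens, the other tends to weaken, so total bending can miss a real change in gait. The shift appears when each movement is scored separately.

In one inherited dementia, the cortex loses the mature version of a lysosomal enzyme and accumulates an unfinished version. Staining that recognises both can make the tissue look normal. In each example, adding the components discards the very difference that matters.

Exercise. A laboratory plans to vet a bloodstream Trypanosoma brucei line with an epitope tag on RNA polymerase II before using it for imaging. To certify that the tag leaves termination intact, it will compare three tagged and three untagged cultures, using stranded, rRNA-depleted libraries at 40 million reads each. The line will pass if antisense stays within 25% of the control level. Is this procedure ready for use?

Solution. The pass mark applies to a sum, and a sum is governed by its largest component even when a smaller one changes drastically. All recovered antisense corresponds to total bending or total enzyme, and polyadenylated antisense to one movement or one enzyme form. The components here need not oppose each other. A sixfold rise in a 3% fraction, with the rest unchanged, adds just 15%, so a faulty line could be certified.

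Termination defects in this organism differ in which library shows them. Without the DNA modification base J, antisense peaks appear near termination sites in poly(A) libraries but hardly at all in depleted ones, probably because the latter start with 10–100 times more antisense. Without histone H4v, a broad increase appears in depleted libraries and barely in poly(A) ones. Nobody knows which defect, if either, the tag might cause.

Revise the procedure so that all six RNA samples also yield stranded oligo(dT)-selected libraries. Count each strand in 5 kb windows at 1 kb steps, normalise to reads per million mapped, and pass the line only if termination sites and unit interiors look normal in both preparations.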